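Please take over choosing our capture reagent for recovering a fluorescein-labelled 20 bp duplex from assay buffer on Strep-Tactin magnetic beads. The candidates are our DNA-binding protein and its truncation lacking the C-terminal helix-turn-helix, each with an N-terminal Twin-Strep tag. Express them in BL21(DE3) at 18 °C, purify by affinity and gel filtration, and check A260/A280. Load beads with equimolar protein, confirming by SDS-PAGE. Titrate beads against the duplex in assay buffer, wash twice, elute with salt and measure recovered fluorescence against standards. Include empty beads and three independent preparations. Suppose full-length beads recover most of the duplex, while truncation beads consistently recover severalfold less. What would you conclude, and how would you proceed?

Recovered fluorescence reflects capture, survival through the washes, elution and dye brightness, so I would first ask whether anything besides useful binding could produce the gap.

The beads could adsorb DNA or fluorescein, but the empty beads measure that, and the same surface is present with both proteins. Bacterial nucleic acid could occupy one protein's binding sites, although gel filtration and the A260/A280 check make that unlikely. Unequal loading is covered by SDS-PAGE. The tag is at the same end of both constructs, away from the deletion in sequence, and evidently leaves the full-length protein functional.

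Salt does more than release DNA, since it can shift fluorescein's brightness, particularly if the pH moves. However, both eluates share a buffer, so this would not create a severalfold difference. Twin-Strep binding generally tolerates high salt, making quenching by released protein unlikely too. The truncation might lose duplex during washing or retain it during elution, but either would make it a worse reagent for this procedure.

Fluorescein itself could contribute to binding by stacking on the duplex end or contacting a hydrophobic patch on the protein. That would matter if you wanted an affinity for unlabelled DNA. Here the labelled duplex is the very thing you want to recover, so any help from the dye still counts. Likewise, the deletion might disturb folding rather than simply remove DNA contacts. The result is consistent with the helix-turn-helix binding DNA without proving it, and your choice does not depend on that distinction.

I would conclude that the full-length protein is the better capture reagent for this duplex under these conditions, and I see little risk of being misled, because you have tested the intended use directly. I would go ahead as planned with the full-length protein, using the smallest bead amount on the recovery plateau of your titration.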